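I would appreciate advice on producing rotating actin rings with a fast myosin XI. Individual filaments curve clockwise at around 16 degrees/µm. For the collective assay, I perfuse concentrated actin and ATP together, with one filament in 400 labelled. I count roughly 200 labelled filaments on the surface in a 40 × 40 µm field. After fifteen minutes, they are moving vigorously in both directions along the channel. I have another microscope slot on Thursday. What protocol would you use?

The most useful change is to put less actin on the surface. You have 200/(1,600 × 0.0025) = 50 filaments/µm². Although rings need collisions, filaments must also bend away from the streams that perfusion sets up, and dense streams appear to hold them in line. At your loading, expect rings to be late and scarce, so a longer movie could still miss them.

1. Confirm with sparse filaments that adding more myosin no longer increases curvature. The circle diameter is 115/κ µm, with κ in degrees/µm, so yours is about 7 µm. Expect rings to be somewhat larger.

2. Bring the density down to about 15 filaments/µm², around where collective movement begins. Start with 2.4 µM unlabelled filamentous actin and your usual tracer fraction. Adjust until your field contains about 60 labelled filaments, trusting the count over the concentration.

3. Separate loading from activation. Let the actin attach in ATP-free buffer, wash out the free filaments, and then introduce ATP. Dense actin supplied with ATP and left unwashed can keep streaming for half an hour. Perfusing gently might help too, though that is untested. Leave out methylcellulose, which can destabilise rings at 0.5% and above.

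4. Start recording as ATP enters and continue for 15–20 minutes, keeping exposure low to limit bleaching. Rings may appear within a couple of minutes, but some early ones fall apart, so wait ten before counting.

5. Look for a fixed centre and clockwise rotation. It is normal for about one filament in ten to run the other way. If you still get streams, reduce the actin further and check your wash. If you get only independently circling filaments, increase it.

These figures come largely from a single motor, and the minimum workable density is unknown. If Thursday allows, run a chamber on either side of 15 to calibrate for your myosin and filament lengths.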